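Someone testing citrated blood minutes after collection might decide that calcium in the diluent weakens platelet clumping in response to the peptide TRAP. After half an hour's rest, however, calcium strengthens it. The reason for this apparent reversal is unknown.

Likewise, a microscopist might call parts of the human P2X7 receptor inherently floppy when they vanish from its map. Yet they appear when the sterol additive in the rodent extraction recipe is doubled. Both observers mistake performance under one condition for a fixed property.

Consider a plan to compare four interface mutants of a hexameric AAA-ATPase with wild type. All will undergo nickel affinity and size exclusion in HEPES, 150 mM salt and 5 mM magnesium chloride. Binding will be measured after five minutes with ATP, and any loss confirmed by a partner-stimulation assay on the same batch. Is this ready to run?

Every verdict here rests on one way of preparing the samples, which penalises whichever variant it fits least. Nucleotide-free buffer corresponds to the early blood test or the borrowed detergent. A competent mutant could fail both assays, since they share a batch, and its residue be misassigned as an essential contact.

The plan needs another arm. In at least one such enzyme, purification nucleotide decides whether some mutants bind and whether others look normal, and a brief ATP incubation leaves the differences intact. Divide every cell pellet, wild type too, and purify with and without 1 mM ADP from lysis onward. Quantify by Bradford, equalise assay ADP, and compare like preparations. If either preparation binds, record the mutant as capable of binding.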